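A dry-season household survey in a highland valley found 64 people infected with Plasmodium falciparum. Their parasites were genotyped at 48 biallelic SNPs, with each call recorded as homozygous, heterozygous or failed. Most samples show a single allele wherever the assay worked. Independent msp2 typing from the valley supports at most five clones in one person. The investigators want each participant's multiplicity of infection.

Set maxCOI to 5 in THE REAL McCOIL's categorical method, and keep the starting value, M0, within that cap. The reason emerges from how calls arise.

With allele frequency p, m unrelated clones all agree with probability p^m + (1 − p)^m. Expected heterozygosity is therefore 1 − p^m − (1 − p)^m, averaged over called loci. Homozygous calls should thus count against large m. However, failed calls supply no evidence, p is fitted from these same samples, and the sampler may not converge. At low transmission, a generous cap can let entirely homozygous samples receive estimates in the teens, especially those with many failed or minor-allele calls. The exact cause is unknown.

Tabulate those calls for each participant, and compare observed heterozygosity with the formula at the estimated m. Then vary the cap and M0. Homozygous samples that jump are artifacts, whereas samples at 5 with heterozygosity supporting more clones call for a higher cap. This check matters because the benefit rests on simulations where the true maximum was known.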